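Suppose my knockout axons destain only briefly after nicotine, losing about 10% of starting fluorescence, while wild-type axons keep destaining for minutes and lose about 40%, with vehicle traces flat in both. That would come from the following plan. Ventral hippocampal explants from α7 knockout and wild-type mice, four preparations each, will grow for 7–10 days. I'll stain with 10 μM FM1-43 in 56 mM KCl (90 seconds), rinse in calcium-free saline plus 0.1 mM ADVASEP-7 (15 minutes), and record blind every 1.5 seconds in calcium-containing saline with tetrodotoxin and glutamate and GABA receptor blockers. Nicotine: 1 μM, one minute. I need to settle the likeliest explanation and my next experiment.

FM1-43 loss reports exocytosis from loaded vesicles. Bleaching or dye washout could mimic it, but either would also lower the vehicle traces, which are flat. Tetrodotoxin and the receptor blockers make network activity an unlikely source, pointing to nicotine acting directly on axons. Destaining that outlasts the one-minute application suggests a sustained calcium signal downstream of the receptor. The likeliest explanation is that presynaptic α7 receptors drive prolonged release, while other nicotinic receptors produce the brief remainder. Next, I will pretreat both genotypes with 100 nM α-bungarotoxin, with or without dihydro-β-erythroidine. The toxin should make wild-type axons resemble knockouts, and adding dihydro-β-erythroidine should remove the remainder if β2-containing receptors mediate it.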